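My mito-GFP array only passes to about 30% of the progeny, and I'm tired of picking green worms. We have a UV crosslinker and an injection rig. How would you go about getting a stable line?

I'd integrate your existing array with UV. Its 30% transmission is convenient, because integrants will stand out clearly. Allow about six weeks, including outcrossing.

1. Put about 100 green L4s on an unseeded plate, since bacteria shield them.
2. Irradiate with the lid off at 254 nm and 300 J/m². That is 30 mJ/cm², or 300 on a display reading in units of 100 µJ/cm².
3. Recover them on food, about five per plate.
4. Single 200 to 300 green F1s and keep plates with roughly 75% or more green progeny.
5. Single six to eight green F2s from each candidate, and look for entirely green broods that breed true.
6. Keep two or three independent lines, outcross four to six times to remove UV damage, and freeze them.

Choose the dimmest line that images well, because heavy mito-GFP expression can disturb mitochondrial shape and transport. Comparing independent lines also exposes insertion site effects.

For less picking, let the irradiated populations starve, chunk them for a few generations, then single about 200 green animals and screen for 100% transmission.

If you need low, uniform expression, use the rig for a single-copy insertion by MosSCI or CRISPR. This gives a defined locus but requires a repair construct and may be dim for fast movies. Check the CGC first, as a suitable integrant may already exist.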